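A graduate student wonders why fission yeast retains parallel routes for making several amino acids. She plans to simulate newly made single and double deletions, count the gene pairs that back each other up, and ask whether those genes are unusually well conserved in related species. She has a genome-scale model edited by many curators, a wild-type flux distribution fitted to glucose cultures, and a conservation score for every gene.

**Why might choosing the mutant fluxes nearest the wild type distort her evolutionary conclusion?**

Writing a reaction with tenfold smaller coefficients makes its flux tenfold larger and costlier to change. Both absolute and squared flux distances inherit these arbitrary weights. Her synthetic lethal pairs, and hence her conservation result, could partly reflect the curators' habits.

**How should she identify the pairs?**

She should compare metabolite turnover, in which scaling cancels. After splitting reversible reactions in the matrix S and reference w, she calculates tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ for all internal metabolites, cofactors included. She minimizes Σₘ|tₘ(v) − tₘ(w)| at steady state, within bounds, with deleted reactions closed. Among tied solutions, she minimizes Σ|vᵢ − wᵢ|/|wᵢ|, skipping zero references. A pair qualifies when both single mutants make biomass and the double does not.

**What should she verify before comparing conservation?**

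Her calls should survive consistent rescaling, alternative optima and other well-fitting references, without opposing fluxes faking turnover. She should also repeat the comparison using growth maximization. Both methods miss most interactions, and validation is limited, so she should check known pairs.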